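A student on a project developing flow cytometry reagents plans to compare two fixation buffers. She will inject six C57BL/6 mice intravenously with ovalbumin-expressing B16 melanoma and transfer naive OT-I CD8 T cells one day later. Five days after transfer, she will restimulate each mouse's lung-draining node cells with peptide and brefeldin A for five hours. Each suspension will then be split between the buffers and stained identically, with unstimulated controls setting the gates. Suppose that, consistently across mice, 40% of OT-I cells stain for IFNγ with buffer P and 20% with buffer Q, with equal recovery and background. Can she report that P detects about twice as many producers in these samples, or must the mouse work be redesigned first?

A fair comparison of fixation buffers needs both to receive the same cells, with the same amount of cytokine inside, and everything afterwards held constant. It helps to trace where her two samples part company. They share a mouse, a node suspension and five hours of stimulation, and are separated only at fixation. Both halves should therefore contain the same true proportion of producers, apart from sampling noise.

The mouse model certainly has variables. Tumour burden differs between animals, and the number of transferred cells and the timing affect how well OT-I cells are primed. Peptide restimulation also shows what cells can produce, which may differ from what they were producing in the mouse. These points would matter for a claim about tumour immunity. Here they affect both halves equally, and the consistent difference across six mice makes chance an unlikely explanation.

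Next, consider whether a buffer could change the percentage misleadingly. If one lost many cells, the populations being counted might differ, but recovery is equal. If P raised nonspecific fluorescence, negative cells could drift into the positive gate, but background is equal and unstimulated controls set the gates. Q might preserve the antibody's binding site less well or give poorer access to the cytokine, leaving weak producers below the threshold. That would be a real difference in detection, which is exactly what she wants to measure.

The size of that difference may depend on the antibody and on how brightly these cells stain, and P need not be finding every producer. Her proposed statement already respects both limits by describing detection in these samples.

Yes, she can report with good confidence that P detects about twice as many IFNγ-producing OT-I cells as Q in these samples. The mouse work needs no redesign.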